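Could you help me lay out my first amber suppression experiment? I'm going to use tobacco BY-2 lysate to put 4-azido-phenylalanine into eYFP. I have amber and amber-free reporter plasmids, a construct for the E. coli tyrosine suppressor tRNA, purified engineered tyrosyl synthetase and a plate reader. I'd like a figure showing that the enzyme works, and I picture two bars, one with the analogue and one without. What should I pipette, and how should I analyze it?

Fluorescence appears when ribosomes pass the amber codon and finish eYFP. In BY-2 lysate, your tRNA and 5 mM analogue allow that even without added synthetase, possibly because tobacco enzymes load the tRNA. Removing the analogue abolishes the signal either way, so your two bars could look convincing whether or not the enzyme works. The bar you most need is a reaction missing only the enzyme.

1. Make the tRNA template by PCR, with a hammerhead ribozyme, phosphorothioate-protected ends and a 2′-O-methyl group on the second nucleotide of the reverse primer.
2. Assemble 50 µl complete reactions in a 96-well plate. Use 5 nM amber reporter, 25–75 nM tRNA template, 1–5 µM purified synthetase and 5 mM analogue, added from a 100 mM stock in 20% DMSO.
3. Beside them, set up the same mixture with enzyme buffer replacing the synthetase. Add your no-analogue condition, the amber-free reference and a template-free blank. Replicate each.
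4. Incubate for 48 hours at 25 °C, 75% humidity and 500 rpm.
5. Excite at 485 nm, read at 528 nm and subtract the blank.
6. Calculate (C − H)/R from the complete (C), no-synthetase (H) and reference (R) signals, and repeat with fresh mixes.

Expect C to come close to R, but let H decide the interpretation. When H is no brighter than the blank, your two-bar comparison is adequate. When it lies between the blank and C, the enzyme earns only the difference. When it matches C, you have shown neither activity nor inactivity, so run an enzyme series starting at zero. If both signals are near R, leaving little headroom, first try lowering the analogue or tRNA in that series, keeping a zero-enzyme well at every setting.

Plot all four conditions, and state that the synthetase works once the complete bar stands reproducibly above the no-synthetase bar.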